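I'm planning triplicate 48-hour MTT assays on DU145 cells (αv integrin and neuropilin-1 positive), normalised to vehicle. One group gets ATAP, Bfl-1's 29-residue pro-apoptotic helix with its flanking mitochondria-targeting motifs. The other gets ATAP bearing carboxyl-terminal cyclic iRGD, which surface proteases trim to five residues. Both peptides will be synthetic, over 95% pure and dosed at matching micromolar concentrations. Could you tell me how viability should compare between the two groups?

Viability should be clearly lower with ATAP-iRGD. ATAP kills by permeabilising mitochondrial membranes, but it must first get inside the cell, and its mitochondria-targeting motifs do not provide efficient passage across the plasma membrane. iRGD supplies an entry route. It binds αv integrins and is cleaved to expose a C-terminal CRGDK sequence, which engages neuropilin-1 and triggers uptake. Your DU145 cells have both receptors.

The main thing that could undo this is the five-residue remnant, since ATAP depends on its flanking residues to reach mitochondria. To abolish activity, the remnant would have to mask those signals or prevent the helix from inserting into the membrane. That is unlikely for a short, polar extension that leaves the helix and both targeting motifs intact and adds little net charge. Even a modest loss of intrinsic potency should be outweighed by the gain in delivery over a peptide that enters poorly.

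The straightforward expectation therefore holds. ATAP-iRGD should cause a dose-dependent fall in MTT signal over 48 hours, which is ample time for uptake and apoptosis, while unmodified ATAP should stay near vehicle values at low micromolar doses. Any nonspecific toxicity from ATAP alone should appear mainly at the top of the range. The exact IC50 will have to come from your dilution series, but expect the conjugate's curve to lie well to the left.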